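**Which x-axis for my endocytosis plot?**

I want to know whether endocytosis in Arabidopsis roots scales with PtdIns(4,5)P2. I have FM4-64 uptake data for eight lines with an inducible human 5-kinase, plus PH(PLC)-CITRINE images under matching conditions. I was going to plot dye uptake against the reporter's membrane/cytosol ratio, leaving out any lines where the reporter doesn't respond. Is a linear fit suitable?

**Best answer:** Change the axis before fitting anything. Roots can be loaded with PtdIns(4,5)P2 while that reporter sits in the cytosol, so you might exclude your highest points.

Get replicated ³²P lipid profiles for all eight lines and the parent, using mock controls and your uptake experiment's induction conditions. Put the induced/mock change in PtdInsP2, as a fraction of labeled phospholipid, on the x-axis. PH(FAPP1) coming off the plasma membrane is useful backup for PtdIns4P consumption. Since that substrate drops too, a correlation won't tell you which lipid affects uptake.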